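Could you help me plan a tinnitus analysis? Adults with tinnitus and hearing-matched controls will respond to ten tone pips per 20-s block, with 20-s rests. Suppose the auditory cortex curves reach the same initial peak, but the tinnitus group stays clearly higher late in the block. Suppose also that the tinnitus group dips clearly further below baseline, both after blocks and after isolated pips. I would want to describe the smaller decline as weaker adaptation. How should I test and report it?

On those assumptions your reading is reasonable, and the standard comparison will serve.

The time to worry is when the group that declines less has the shallower undershoot. In a linear model, the dip following each sound subtracts from the responses to later sounds, leaving the initial peak nearly untouched. Shallower dips subtract less, producing a higher plateau that looks like weaker adaptation.

Your case runs the other way. The tinnitus group starts at the same height and has the deeper undershoot. Summation would push its late signal below that of controls, yet it sits above them. Any accumulation would narrow your gap and cannot have created it.

Here is how I would proceed.

1. Extract each person's average block response from auditory cortex, defining the region independently of the group contrast. Express it as percent change from the mean at −4, −2 and 0 s, with zero at the first pip.

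2. Average 4–6 s for the early response and 12–20 s for the late one. Look at the curve for all participants combined to make sure these spans capture the peak and plateau.

3. Subtract late from early for each person. A single whole-block GLM coefficient would blend the two periods you want to contrast.

4. Estimate the group difference in that decline with a confidence interval. Give intervals for the early and late responses too, so readers can judge how closely the starting points agree.

5. Include the 26–30 s average in the same table and plot the whole cycle. One sentence pointing out the direction of the post-block difference is enough.

There is no reason to discard participants to equalize their dips, or to book more scanning. If the interval confirms the smaller decline, go ahead and report it as evidence of weaker auditory adaptation in tinnitus.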